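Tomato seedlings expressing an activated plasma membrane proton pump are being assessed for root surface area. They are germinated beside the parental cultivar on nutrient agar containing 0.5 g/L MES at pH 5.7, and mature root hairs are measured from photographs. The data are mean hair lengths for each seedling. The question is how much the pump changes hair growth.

Write the transgenic minus parental length as D = P − sA. Here P is the pump's effect at equal medium pH, A is the extra pH drop around transgenic roots, and s is length lost per pH unit. Weak buffer allows a large A, so D can be negative although P is positive. One medium cannot separate these terms.

More buffer shrinks A. Therefore, grow both genotypes with 0.5 g/L and 10 mM MES, matching age and starting pH, and test whether D(strong) − D(standard) exceeds zero. A lost or reversed deficit implicates acidification. This concentration comes from Arabidopsis, so check that it holds the pH beside tomato roots.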